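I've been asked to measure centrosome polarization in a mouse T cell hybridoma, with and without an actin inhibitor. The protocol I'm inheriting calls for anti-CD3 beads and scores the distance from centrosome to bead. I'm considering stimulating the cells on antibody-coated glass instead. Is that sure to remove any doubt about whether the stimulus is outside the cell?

Distance alone can't distinguish a bead touching a cell from one inside it. Jurkat and primary human T cells can engulf anti-CD3 beads, so uptake could pass for polarization. In my mouse line, that's a risk I haven't tested.

Yes, glass removes this doubt, because a flat surface can't be engulfed. I still need an antibody against mouse CD3, and I must confirm that my coating triggers polarization relative to a non-activating adhesive surface. I'll use glass for both treatments and count centrosomes that are centered and at the surface in xz and yz views.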